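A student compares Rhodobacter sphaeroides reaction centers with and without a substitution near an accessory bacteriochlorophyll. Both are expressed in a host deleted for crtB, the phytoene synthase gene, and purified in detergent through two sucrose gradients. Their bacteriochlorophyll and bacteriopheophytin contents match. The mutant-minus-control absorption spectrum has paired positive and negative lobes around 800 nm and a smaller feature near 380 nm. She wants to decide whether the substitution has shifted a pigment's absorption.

**1. What could a hasty assignment of a blue feature get wrong?**

It could credit the mutation with a difference in purification. Complexes from carotenoid-containing membranes can retain unequal amounts of loose carotenoid, which distorts the subtraction at 350–520 nm. Such samples need another gentle gradient, with only persistent features assigned to integral pigments.

**2. Does that concern apply to these reaction centers?**

It does not. Without phytoene synthase, neither strain makes carotenoids, so neither preparation can carry an excess. She can use her existing spectra without another gradient.

**3. How should she finish the analysis?**

She should correct the baselines, scale both spectra to equal reaction center concentration, and subtract control from mutant. She should then compare the result with differences between independent control preparations. Paired lobes near 800 nm that exceed this variation support a bacteriochlorophyll band shift toward the positive lobe. A reproducible 380 nm feature can be read normally, as a change in the Soret region, where bacteriochlorophyll and bacteriopheophytin absorb.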